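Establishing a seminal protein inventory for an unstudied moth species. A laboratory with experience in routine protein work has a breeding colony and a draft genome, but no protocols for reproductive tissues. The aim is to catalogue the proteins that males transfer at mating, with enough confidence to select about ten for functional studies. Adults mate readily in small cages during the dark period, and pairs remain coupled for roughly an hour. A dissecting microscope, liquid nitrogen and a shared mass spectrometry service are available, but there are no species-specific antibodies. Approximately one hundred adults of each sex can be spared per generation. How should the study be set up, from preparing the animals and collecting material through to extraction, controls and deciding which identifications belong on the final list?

The best design is to identify proteins in freshly transferred spermatophores by LC-MS/MS, then establish their origin by comparison with male tissues and virgin females.

1. Separate the sexes as pupae and pair virgins aged two to four days. Use about fifteen pairs to practise and check protein yield. Ease a few apart five minutes into mating, since Spodoptera exigua males then finish the spermatophore externally. If this species does too, snap freeze some on completion as extra pools, which should carry little female material.
2. For the main samples, watch under red light and chill females immediately on natural separation. Dissect in cold PBS with protease inhibitors, retaining the spermatophore and surrounding fluid, and snap freeze.
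3. Collect four independent pools of five to eight, with matching pools of virgin bursae, virgin male accessory glands plus ejaculatory ducts, and seminal vesicle sperm.
4. Homogenise in 2 to 5% SDS with 50 mM Tris, heat and clarify. Measure by BCA before reducing, and submit about 20 µg for S-Trap or SP3 digestion, with a blank.
5. Search the genome predictions plus a male tract transcriptome at 1% false discovery rate, because draft annotations often miss small secreted proteins. Allow semi-tryptic peptides, as male proteases can cleave proteins before freezing.
6. Retain proteins with two unique peptides in at least three pools, present in male glands or ducts and either absent or much scarcer in virgin bursae, or abundant in external spermatophores. List sperm proteins and reproducible single-peptide hits separately.
7. Choose ten by abundance, signal peptide and male tract expression confirmed by RT-qPCR, favouring single-copy genes.

If origin remains ambiguous for important candidates, mate males reared on heavy isotope diet to unlabelled females.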